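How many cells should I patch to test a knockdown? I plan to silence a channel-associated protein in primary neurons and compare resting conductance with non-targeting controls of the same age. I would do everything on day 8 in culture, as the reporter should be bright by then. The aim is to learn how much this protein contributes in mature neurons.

Each recording captures a knockdown's effect at one culture age, and extra cells cannot reveal its later size. In mouse cerebellar granule neurons, DPP6 knockdown changes resting conductance much less at days 8–10 than at two weeks, probably because the younger cells are electrically immature. Your timing may differ, so first patch about ten control and ten knockdown cells at days 8–10, then repeat at days 14–18 in sister cultures. Keep day 8 only if both the gap and the controls are similar across ages. If the gap widens or the controls shift, try days 14–18 first.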